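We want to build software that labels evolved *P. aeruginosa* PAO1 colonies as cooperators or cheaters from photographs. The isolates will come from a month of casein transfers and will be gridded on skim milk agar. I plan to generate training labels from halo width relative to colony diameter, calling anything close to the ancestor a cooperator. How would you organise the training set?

Fix the labels first, or your model will learn to call rpoS cheaters cooperators. Their halos look ancestral, and they can be about one colony in four. Missing the aminopeptidase PaAP, they grow weakly alone, yet win when rare. I suspect they live off nearby cells' PaAP while skipping the RpoS regulon's expense.

Photograph a matching grid after 24 hours at 37°C on ammonium-free M9 agar with 0.5% N-acetyl-L-glutamate and 0.5% sodium pyruvate, including ancestor and rpoS null references. Label empty or faint spots as presumptive rpoS cheaters regardless of halo, and make the paired images your software's input.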